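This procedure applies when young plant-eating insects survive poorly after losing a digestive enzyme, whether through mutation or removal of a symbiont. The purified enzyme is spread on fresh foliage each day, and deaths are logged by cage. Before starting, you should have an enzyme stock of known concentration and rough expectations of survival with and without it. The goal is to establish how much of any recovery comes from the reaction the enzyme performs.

Most people would first compare enzyme with vehicle, perhaps adding a few insects on boiled enzyme and expecting them to fare just as badly. However, insects that cannot breach cell walls get little of the protein in foliage. A surface coating is fully exposed, so even a hundredth of the leaf's protein content can save some of them. Ignoring this inflates the apparent value of the reaction.

1. Prepare vehicle, active enzyme, boiled enzyme and an unrelated protein such as albumin. Match all protein masses and use one wetting agent, so that nourishment can be told apart from activity. Give a fifth group the breakdown product to test its food value.

2. Plan on intermediate survival for both protein controls, because this largely sets the experiment's size. With expected extremes of 40% and 90%, start at 65%. A pilot is better, as the evidence is slim and the effect may disappear with normal digestion or plentiful accessible protein.

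3. Power the smallest difference you care about. For survival proportions p₁ and p₂, use n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² per group, giving 80% power at two-sided α = 0.05. Allow about 60 insects for 40% against 65%. Vary the guess both ways, since 40% against 55% already demands about 170.

4. Multiply by 1 + (m−1)ρ for m insects per cage with correlation ρ, because cagemates are not independent.

5. Test activity after boiling, in the wetting agent and in fed insects' guts. Incomplete inactivation could imitate a protein benefit, and failed delivery could hide catalysis.

6. Use a Cox model allowing for cages. Read catalysis from active versus boiled enzyme, and protein supply from albumin versus vehicle.

7. Inspect the pattern. Boiled enzyme outperforming albumin warrants a search for residual activity or impurities. Rescue by protein but not by product suggests, without proving, that the enzyme releases cell contents.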